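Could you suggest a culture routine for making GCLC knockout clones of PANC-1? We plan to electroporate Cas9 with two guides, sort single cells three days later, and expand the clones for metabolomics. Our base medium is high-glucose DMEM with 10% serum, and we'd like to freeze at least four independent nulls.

Reply: You are removing a molecule with several jobs, and then asking lone cells to manage without it for weeks. It is tempting to cover its most famous job, but cells may die from losing a different one.

Here the famous job is supplying glutathione to GPX4, which suggests a ferroptosis inhibitor. Yet GCLC-null pancreatic cancer cells can die largely by apoptosis, without accumulating lipid peroxides, perhaps because GPX4 gets by on other thiols. With vitamin E you could lose the nulls and expand only incompletely edited clones. Nor can you assume that glutathione ethyl ester will refill the pool.

Use 3 mM plain reduced glutathione, freshly dissolved in water at 0.92 mg per mL of medium, plus 100 µM β-mercaptoethanol, a 1:550 dilution of 55 mM stock. Glutathione alone can support four days of growth and still give almost no colonies. Keep both present from sorting onwards, save the small, late colonies, and confirm them by sequencing and immunoblot.

Other labs' results are mixed, so check your first clone. Withdraw the supplements for 96 hours, and compare no addition, the combination, 10 µM vitamin E and 20 µM of the caspase inhibitor Q-VD-OPh. If vitamin E rescues and lipid peroxides rise, add ferroptosis protection.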